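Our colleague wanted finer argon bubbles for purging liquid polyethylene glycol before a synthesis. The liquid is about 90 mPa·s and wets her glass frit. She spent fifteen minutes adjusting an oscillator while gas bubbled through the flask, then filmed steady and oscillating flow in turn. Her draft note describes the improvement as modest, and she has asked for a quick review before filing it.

Most people would first add a pause between modes, but her adjustments had already exposed the frit. In viscous, wetting liquids, oscillation can shrink subsequent steady bubbles by around a third, for thirty minutes or perhaps until drying. Her comparison probably undersells the oscillator.

She should clean and dry the frit and flask, refill, and tune with the flask disconnected. All settled steady footage comes first, followed by oscillation at equal outlet flow. Evidence for this liquid is lacking, so comparing her old and new steady diameters is a useful check.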